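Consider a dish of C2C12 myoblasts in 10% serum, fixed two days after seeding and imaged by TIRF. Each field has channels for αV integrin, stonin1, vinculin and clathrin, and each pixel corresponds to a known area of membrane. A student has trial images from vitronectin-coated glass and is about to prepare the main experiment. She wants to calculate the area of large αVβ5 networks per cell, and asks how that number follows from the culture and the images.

Seed the cells on fibrillar collagen I. An image can contain only what has assembled before fixation, and large networks take one to three days on collagen but about ten on vitronectin. This ordering cannot be deduced from ligand binding, and its mechanism is unknown. It is also loosely quantified, so compare both coatings at 24, 48 and 72 hours.

Fibrils form when neutralized collagen warms. Therefore, mix cold rat-tail stock (3–4 mg/mL) 8:1:1 with 10× DMEM and 10× reconstitution buffer, reaching 26 mM bicarbonate, 20 mM HEPES and pH 7.4. Spin at 9,000 g for 3 minutes at 4 °C. TIRF penetrates only 100–200 nm, so spread very thinly on chilled glass. Allow 5 minutes on ice and 30 at 37 °C in 5% CO₂, then seed without drying.

Integrin signal comes from both focal and non-canonical adhesions. Requiring stonin1 and excluding vinculin isolates the latter, whose interconnected regions form the mask N. Network area is then N's pixel count multiplied by pixel area.

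Clathrin-positive pixels, C, occupy only a minority of N. They therefore yield a separate quantity: coverage = area(C ∩ N) / area(N).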